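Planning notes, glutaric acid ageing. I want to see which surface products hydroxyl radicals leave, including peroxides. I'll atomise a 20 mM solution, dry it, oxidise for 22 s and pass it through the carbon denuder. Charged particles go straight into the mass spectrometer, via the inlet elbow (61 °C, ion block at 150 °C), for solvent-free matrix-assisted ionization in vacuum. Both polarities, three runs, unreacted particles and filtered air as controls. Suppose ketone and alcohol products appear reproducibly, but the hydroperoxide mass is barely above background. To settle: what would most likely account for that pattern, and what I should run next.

Follow a glutaric acid molecule at the particle surface. OH removes a hydrogen, and oxygen almost immediately makes it a peroxy radical. Becoming a hydroperoxide then requires HO2 or slow hydrogen abstraction from a neighbour. With oxidation compressed into 22 s, it will probably meet another peroxy radical first, giving ketone and alcohol directly or through alkoxy radicals.

If it does become a hydroperoxide, it next crosses the denuder. Carbon can destroy peroxides on contact, but this molecule is barely volatile and stays on a particle that passes the walls untouched.

Could the heated inlet then break its O–O bond? With a bond energy of roughly 180 kJ/mol, its lifetime against homolysis is of the order of days or longer even at 150 °C, whereas transit takes a second or less. Erasing the signal would need decomposition many orders of magnitude faster, which is unlikely on dry, metal-free particles. Once ionised, it could lose water and appear at the ketone mass. That is more credible, but soft ionisation at low cone voltage should leave a good share intact.

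The likeliest explanation is therefore low hydroperoxide formation, because peroxy radical self- and cross-reactions dominate. Next, raise the HO2 supply, for example by adding methanol vapour while matching OH exposure, and look for m/z 163 rising relative to 145 and 147 in negative mode. Look also for the peroxide dimer at 293, and include a short cone-voltage series to check fragmentation. The inlet temperatures can stay as they are.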